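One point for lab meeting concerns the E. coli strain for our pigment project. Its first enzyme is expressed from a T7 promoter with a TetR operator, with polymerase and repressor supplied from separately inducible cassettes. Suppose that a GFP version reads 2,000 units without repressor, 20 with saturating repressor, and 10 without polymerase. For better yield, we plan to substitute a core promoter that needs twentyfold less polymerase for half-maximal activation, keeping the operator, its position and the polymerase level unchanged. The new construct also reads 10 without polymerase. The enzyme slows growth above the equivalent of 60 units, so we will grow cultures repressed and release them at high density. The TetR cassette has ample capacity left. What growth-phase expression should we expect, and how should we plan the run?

Your 10 units without polymerase are background, so the present construct gives 1,990 units of real output when open and 10 when repressed. It is tempting to carry that roughly 200-fold repression over to the new promoter, but whether you can depends on how TetR acts.

From general knowledge of these promoters, I expect a nearby bound TetR mainly to hinder polymerase binding. The repressed promoter then behaves as though it had very weak affinity for polymerase and is far from saturation. Needing twentyfold less polymerase should raise its leak almost twentyfold, even if the open promoter is near its ceiling and gains little. That gives about 200 units plus background, or roughly 210, well above your limit of 60. The unchanged reading without polymerase offers no reassurance, because it does not test this leak.

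Could TetR instead block a step after binding? Leak would then rise only as much as open output does, and might stay acceptable if the old promoter were nearly saturated. However, that would also mean a modest yield gain, and I would not plan around it.

Could you use the spare TetR capacity? That would help if the leak came from empty operators, but you measured it at saturating repressor. Taking that as a true plateau, additional TetR will not lower it. Polymerase is the useful control, and you can induce it separately. Staying below 60 requires cutting the leak from 200 to under 50, so at least fourfold less polymerase, while twentyfold less should restore about 20 units.

I would therefore expect around 200 units under the current plan, with more confidence in exceeding your limit than in the exact figure. Grow the cultures with TetR saturating and polymerase uninduced, first checking with the new GFP construct that basal polymerase keeps the reading below 60. At high density, induce polymerase to the intended production level and release TetR.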